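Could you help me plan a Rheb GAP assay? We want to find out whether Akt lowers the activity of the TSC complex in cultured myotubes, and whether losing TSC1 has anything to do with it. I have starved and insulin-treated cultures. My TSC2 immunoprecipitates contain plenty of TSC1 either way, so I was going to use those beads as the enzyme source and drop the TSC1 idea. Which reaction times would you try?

Your beads sample all cellular TSC2, of which Akt may occupy less than a hundredth. Even if half the occupied complexes shed TSC1, your blot would move by half a percent at most. An activity change in that pool would be equally diluted, so change the enzyme source before choosing times.

1. Precipitate with pan-Akt from milligrams of each lysate, alongside IgG. Try 1% Triton X-100 with 1% deoxycholate and phosphatase inhibitors, and confirm that TSC2 comes down from myotubes.
2. Blot for Akt, TSC2 and TSC1, checking that inputs are constant. Lower TSC1/TSC2 with stable TSC2/Akt indicates altered composition. Parallel loss of both subunits means less binding.
3. Wash matching Akt beads into assay buffer, find the linear time range, and express GAP activity above IgG per unit of TSC2. Assay your TSC2 beads for comparison.
4. Repeat with an Akt inhibitor to test dependence on its activity.

Keep the TSC1 idea open meanwhile. A positive result could still reflect Akt selecting free TSC2, and this pool's contribution to mTORC1 signaling would need separate work.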